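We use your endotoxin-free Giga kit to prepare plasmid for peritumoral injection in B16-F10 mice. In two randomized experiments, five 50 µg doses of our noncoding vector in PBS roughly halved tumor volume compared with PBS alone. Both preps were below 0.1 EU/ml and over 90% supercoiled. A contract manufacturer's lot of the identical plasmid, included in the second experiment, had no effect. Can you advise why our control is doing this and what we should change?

The likeliest cause is a copurified bacterial immunostimulant, which Triton X-114 extraction may remove. The inactive manufactured lot argues against the vector sequence or its CpG content alone. Your tests don't exclude lipoproteins, peptidoglycan, host RNA or genomic DNA.

Extract control and therapeutic plasmids identically, using endotoxin-free reagents. To DNA at 0.8 mg/ml in TE with 0.3 M sodium acetate, pH 5.2, add 0.03 volumes of TE-equilibrated Triton X-114. Vortex, ice for 15 minutes, warm to 37°C for 10, and spin at 400 g for 2 at room temperature. Keep the upper phase and repeat twice. Precipitate with 0.7 volumes of isopropanol, wash with 70% ethanol, air-dry and redissolve.

Meanwhile, repeat the endotoxin test at several dilutions with spike recovery to exclude inhibition. Compare all lots on a heavily loaded gel and by dye-based DNA assay versus A260, looking for RNA, chromosomal DNA or unequal dosing. Ask the manufacturer about host strain, formulation and supercoiled content.

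Then compare the lots on mouse macrophages, measuring TNF or IL-6. Activity surviving DNase and RNase indicates a contaminant other than nucleic acid, and TLR2 and TLR4 reporter cells can separate lipoprotein from endotoxin. A mock prep from plasmid-free bacteria tests the process directly.

The contaminant is unidentified, so confirm removal with tumor growth curves for PBS, kit-only and extracted vector from one batch, matched for dose and supercoiling. If activity persists, have both plasmids made by the manufacturer's process, or reduce the biomass per column, lyse gently, add a hydrophobic interaction or size exclusion step, and screen each lot on macrophages. Keep both PBS and vector arms, and recheck any efficacy seen with the earlier preps.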